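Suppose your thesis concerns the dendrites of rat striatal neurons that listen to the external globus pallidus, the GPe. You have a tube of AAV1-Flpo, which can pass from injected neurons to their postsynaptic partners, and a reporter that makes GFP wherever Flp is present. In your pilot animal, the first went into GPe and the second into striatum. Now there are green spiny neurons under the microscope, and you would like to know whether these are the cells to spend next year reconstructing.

Someone on your committee will object that AAV1 also travels backward, and that the enormous projection from striatum to GPe must swamp your signal. Yet this preparation appears to label mostly GPe recipients. Counting axons cannot tell you how efficiently a virus uses each route. You need a place where the routes predict different things, and striatum provides one. GPe boutons are about five times denser in matrix than in striosomes, while neurons projecting to GPe are equally dense in both.

So make three maps. For the viral map, inject AAV1-Flpo at 7 × 10^12 vg/mL, starting 1.3 mm behind bregma, 2.9 mm lateral and 5.4 mm below the cortical surface. A week later, place the reporter 1.5 mm anterior, 3.8 mm lateral and 3.6 mm deep. Wait more than two weeks.

For the retrograde map, give other rats 5% FluoroGold at that GPe site, at least four days before perfusion.

For the anterograde map, label GPe axons separately. Their boutons should contain VGAT rather than VGluT1 or VGluT2, because stray motor cortical or thalamic axons would favor matrix too.

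Now reveal striosomes with mu-opioid receptor staining. Beside each, draw an equal area of matrix, staying within the reporter's spread. Count somata and calculate matrix/(matrix + striosome), animal by animal. Does GFP resemble FluoroGold? That suggests retrograde labeling. Does it swing strongly toward the boutons? That supports transsynaptic spread.

For a rough worst case, pretend every green striosomal cell is retrograde. Contamination is then at most (1 − GFP fraction)/(1 − FluoroGold fraction). You are assuming that retrograde virus samples cells like FluoroGold and that the reporter works equally in both compartments, so verify that a constitutive reporter with the same capsid labels striosomes.

Even then, say "putative recipients." Proof for an individual cell takes optogenetic recording. Use a cesium chloride internal solution, because potassium chloride can miss over half the responses, probably because the synapses are distal.

Finally, other labs have had mixed results. Run this check yourself, repeat it for every new pathway, and remember that it tells you nothing when both routes predict the same map.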